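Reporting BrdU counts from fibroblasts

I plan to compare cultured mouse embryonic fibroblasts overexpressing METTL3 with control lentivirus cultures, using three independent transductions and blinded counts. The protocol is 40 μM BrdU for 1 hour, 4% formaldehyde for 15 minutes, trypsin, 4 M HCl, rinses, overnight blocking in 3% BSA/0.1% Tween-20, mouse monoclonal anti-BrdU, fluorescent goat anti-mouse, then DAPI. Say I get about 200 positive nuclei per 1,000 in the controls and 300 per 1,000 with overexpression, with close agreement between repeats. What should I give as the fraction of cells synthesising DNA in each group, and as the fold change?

The 4 M HCl step stands out, because it is at the strong end for exposing BrdU, and DAPI binds best to the double-stranded DNA that acid denatures. If BrdU-negative nuclei became too faint to see, your denominator would shrink and the positive fraction would rise.

That would take nuclei actually disappearing from the count, though. Acid treatment usually leaves them dimmer but readily countable, and you only need to recognise each nucleus. To turn a true 20% into 30%, you would have to miss about a third of all nuclei, all of them negative, in the METTL3 cultures alone. Both groups get the same acid treatment and rinses, and the counts are blinded and repeated across independent transductions, so I see no reason to adjust the figures.

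Report **20% of control cells and 30% of METTL3-overexpressing cells** as synthesising DNA during the one-hour pulse. That is a **1.5-fold increase**, equivalent to 10 percentage points or a 50% relative rise. Calculate the percentage for each transduction, show the three values per group with their mean and standard deviation, and use n = 3 for any statistical test.

You could write: "METTL3 overexpression increased the fraction of BrdU-positive nuclei after a one-hour pulse from 20% to 30% (1.5-fold; three independent transductions)."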